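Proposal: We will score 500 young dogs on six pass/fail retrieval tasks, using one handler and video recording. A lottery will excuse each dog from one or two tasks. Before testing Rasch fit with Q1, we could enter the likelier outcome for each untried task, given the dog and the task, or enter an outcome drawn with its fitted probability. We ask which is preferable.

Review: The obvious objection, that timid dogs will miss more tasks, is answered by your lottery.

My concern is turning a probability into a certainty before checking a model of chance. Entries made by a fixed rule merely echo the other entries, without the variation that the check expects. Every dog slightly better than a task would pass it, and every dog slightly worse would fail. That abrupt jump could make a sound battery look unfit.

Take the second option. In five-item questionnaires with similar gaps, entering the likelier outcome can get a true Rasch model rejected most of the time despite refitting, while drawing from its probabilities keeps rejection near 5%. I suspect the same for your six tasks. To check, simulate dogs from the fitted model, apply your lottery, and count rejections under each procedure. Keep the draws to dogs with at least four scores, and report task difficulties from a marginal maximum likelihood fit to the trials actually run.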